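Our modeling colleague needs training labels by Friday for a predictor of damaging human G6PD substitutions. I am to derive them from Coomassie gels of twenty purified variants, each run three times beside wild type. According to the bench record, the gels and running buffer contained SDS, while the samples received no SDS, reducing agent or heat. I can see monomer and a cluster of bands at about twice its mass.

A quick labeling by total dimer could mark severe substitutions as tolerated and teach the predictor the relationship backward. Working enzyme mostly comes apart in these gels, leaving only around a third as dimer. Impaired structural NADP+ binding can yield a dysfunctional dimer that holds together and lags behind the normal one.

I will therefore take four background-corrected measurements per lane and calculate top / (top + middle + bottom + monomer), then the equivalent for the other three bands. Our own wild type must set the baseline, since the usual proportions come from immunoblots. Each fraction gets a one-way ANOVA with Dunnett's comparisons.

Raised top dimer with lowered monomer earns the label "suspected defect." A wild-type pattern earns "unresolved," pending specific activity and thermostability. The evidence is too slight for a continuous severity score.

Agreement between laboratories is uneven, so I will verify the suspects by enzyme assay and size-exclusion chromatography, and confirm that full denaturation removes the shift, before exporting any labels.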